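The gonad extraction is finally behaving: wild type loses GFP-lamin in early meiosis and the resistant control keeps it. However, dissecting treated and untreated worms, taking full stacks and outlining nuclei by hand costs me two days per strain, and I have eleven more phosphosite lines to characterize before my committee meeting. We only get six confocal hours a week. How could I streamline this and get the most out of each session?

I would keep treated and untreated gonads for all eleven lines, and save time on imaging and outlining. Partial phosphosite mutants can wash out normally yet lack the shift of lamin from rim to nuclear interior at meiotic entry, which you measure in untreated gonads. In both assays, the distal mitotic nuclei give each gonad its own control. A quick look at live worms on a widefield scope will catch lines whose lamin is already dim or uneven.

Run three or four lines per batch, always with wild type and the resistant control. Pick L4s the day before, dissect about 20 adults per strain, and aim for eight to ten good gonads each, split between treatments. Check that number against the variance in your existing data. Stagger the Triton additions to keep timing exact. Keep sealed slides cold and dark for imaging within a day.

Find and map good gonads before your booking. On the confocal, use a 40x oil objective and saved stage positions, and take three to five planes about 1 micron apart through the nuclei nearest the coverslip, from the tip to early pachytene. Keep settings fixed and unsaturated, with untreated interiors above background. At three minutes per gonad, six strains take about three hours, so the screen fits into two weeks. If widefield images separate your controls cleanly, score extraction there instead.

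For treated gonads, replace hand outlining with one box over each zone, placed using DAPI, and let a Fiji macro subtract background and export the meiotic to mitotic ratio. If boxes prove noisy, segment nuclei with Cellpose or StarDist and measure a band around each. Segment on DAPI, because GFP would miss the extracted nuclei, and expand the masks enough to include the rim around crescents.

For untreated gonads, segment on GFP and measure the background-subtracted ratio of rim to interior in each nucleus's equatorial plane. Divide each gonad's transition zone average by its mitotic average. Wild type should fall below 1, and a rise toward 1 suggests a defect, though there is no established cutoff. Test both shortcuts on your existing stacks first, which costs no microscope time.

Finally, give the best three or four lines from either assay three independent replicates. Include a shorter extraction for apparent negatives before reporting no detectable effect, since partial phosphosite mutants may simply wash out more slowly.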